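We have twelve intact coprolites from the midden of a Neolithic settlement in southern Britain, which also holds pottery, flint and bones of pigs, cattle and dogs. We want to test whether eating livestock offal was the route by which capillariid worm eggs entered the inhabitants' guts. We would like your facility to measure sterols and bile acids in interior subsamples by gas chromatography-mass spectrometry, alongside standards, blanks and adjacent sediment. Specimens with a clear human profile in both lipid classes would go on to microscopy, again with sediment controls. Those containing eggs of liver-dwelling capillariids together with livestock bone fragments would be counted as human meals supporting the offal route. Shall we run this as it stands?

Let's start with contamination. Lipids and eggs can move through a midden, but interior subsamples and adjacent sediment should expose that. Pig and cattle dung should also separate out, pigs by hyodeoxycholic acid and cattle by their plant-derived stanols. And the egg logic is reasonable, since liver-dwelling capillariids leave their eggs in the liver, so eggs in faeces point to liver having been eaten.

That leaves dogs. Their main bile acids overlap with ours, so the distinction leans on sterols, because dogs convert little cholesterol to coprostanol. But lipids record what passed through a gut, including anything swallowed, and dogs readily eat human faeces. A dog scavenging this midden could pass human coprostanol and human bile acids together. The two lipid classes would then agree for the wrong reason, and because the signal would be inside the specimen, the sediment controls wouldn't catch it.

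Would microscopy rescue us? That same dog could get eggs from discarded liver or from the faeces it ate, and it would be more likely than a person to swallow livestock bone. So requiring bone fragments could actually select for the misidentified dogs. We don't know that this happened, but dogs were present, and with twelve specimens, one or two could supply all your positive evidence.

Even in a truly human specimen, bone doesn't identify whose liver was eaten, so the association would support the livestock route without proving it.

I wouldn't run it with the present counting rule. Keep the lipids and microscopy, but reserve interior material for host ancient DNA, and test every egg-positive specimen for both human and dog. Count a meal as human only where authenticated human DNA clearly predominates, and report mixed or failed results as unresolved.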